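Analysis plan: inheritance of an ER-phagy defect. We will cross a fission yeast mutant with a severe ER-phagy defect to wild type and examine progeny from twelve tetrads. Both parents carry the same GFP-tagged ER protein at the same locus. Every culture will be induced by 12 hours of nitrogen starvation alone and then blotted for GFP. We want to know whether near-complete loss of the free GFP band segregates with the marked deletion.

Choice of readout. GFP release depends on both transport to the vacuole and proteolysis there. This becomes a problem when DTT is ranked against starvation, since DTT-treated fission yeast can show less cleavage despite having more autophagosomes with membrane cargo, on the evidence of one comparison unmatched for strain and time. All progeny here receive the same starvation and none receives DTT, so no effect of DTT on either proteases or fusion can enter the result. Cleavage detects severe defects between genotypes within one treatment, and it will be our endpoint.

Quantification. For each lane, we will subtract background and divide the free GFP signal by the sum of free and full-length signals. We will express this fraction relative to the wild-type parent on the same blot.

Decision. Each segregant will be classed as defective or proficient according to the parent it resembles, and these classes will be tabulated against the deletion marker. We will report cosegregation directly from the blots if the defective progeny are those carrying the marker.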